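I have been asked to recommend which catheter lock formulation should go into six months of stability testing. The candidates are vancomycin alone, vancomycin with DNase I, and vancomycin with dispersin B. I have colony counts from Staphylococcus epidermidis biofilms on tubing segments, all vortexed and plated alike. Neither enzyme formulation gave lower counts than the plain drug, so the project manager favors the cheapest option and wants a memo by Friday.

Plates count particles, and one particle may hold many living staphylococci. If an enzyme leaves a quarter as many live cells in each particle, it quadruples the count, enough to cancel an additional 75% kill. Ranking these numbers could make me discard the best formulation.

Before recommending one, I need a repeat that includes vehicle and each enzyme alone, with the lock fluid and rinses counted too. Above all, I need to see the plated suspensions under a microscope. If clumping differs, I will wash out the vancomycin, split every sample and mildly sonicate half. The setting must bring counts to a plateau, spare an already dispersed culture, and leave similar particle sizes in all arms. That procedure is unproven on our tubing, so those checks matter.

I will rank the candidates on total counts at matched dispersion. If they still tie, choosing on cost is reasonable. Friday's memo will say that recoverable CFU showed no advantage, that disaggregation could have masked killing, and that we have no evidence yet that it did.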